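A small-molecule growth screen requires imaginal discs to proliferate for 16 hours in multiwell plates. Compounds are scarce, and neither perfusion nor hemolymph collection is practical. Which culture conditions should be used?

I'd use Grace's insect medium with 5% fetal bovine serum, penicillin and streptomycin, and 20 nM 20-hydroxyecdysone, at pH 6.6 to 6.7 and 25 °C. This low hormone dose sustains wing disc proliferation for about the period you need, without perfusion or hemolymph. Add it on the day from a frozen stock and check the dilution, because doses of several hundred nanomolar trigger eversion and differentiation. Leave insulin out, since its boost is short-lived and it could mask effects on growth signaling.

Take wing discs from uncrowded, feeding larvae about 96 hours after egg laying. Dissect in culture medium, discard nicked discs, and randomize the rest across wells within about 30 minutes. Start with three to five discs in 50 to 100 µl per well of a low-attachment 96-well plate. Keep the liquid shallow and avoid airtight seals, because oxygen can become limiting. Fill the outer wells with water and incubate in a humid box without added CO2.

Screen at around 10 µM with DMSO matched at 0.1%, which takes only 0.1 µl of 10 mM stock per 100 µl well. An intermediate dilution in medium makes that pipettable. Include vehicle, no-hormone and hydroxyurea controls on every plate, and treat wells as your replicates.

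Read out with 10 µM EdU during the final hour, or PH3 staining normalized to area. Size alone is insensitive because growth is slower than in the larva. Counterscreen hits with cleaved Dcp-1 to identify simple toxicity.

Before spending compounds, compare untreated discs at 0, 8 and 16 hours. If division fades early, try fewer discs per well, another serum lot and 10 to 50 nM hormone. If you need younger discs, around 72 hours, also pilot adenosine deaminase at about 8.3 ng/ml, which may keep them growing longer by clearing inhibitory adenosine. Schneider's with about 5% fly extract and 6 µg/ml insulin is the alternative if you want insulin-driven growth, though division tends to fade sooner and you may need a shorter assay.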